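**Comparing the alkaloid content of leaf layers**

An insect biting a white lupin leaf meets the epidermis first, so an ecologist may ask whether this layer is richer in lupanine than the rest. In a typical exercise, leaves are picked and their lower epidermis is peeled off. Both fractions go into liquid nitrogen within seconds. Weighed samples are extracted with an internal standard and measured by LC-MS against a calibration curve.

Peels become unreliable when incubated in medium, where lupin epidermis can lose nearly all its alkaloids within hours. Work on the site of synthesis therefore requires labeling whole leaves and peeling at harvest. These samples, however, were frozen at once, and the question concerns only content. The ordinary comparison is sound. Divide each lupanine peak area by that of the internal standard, convert the ratio with the calibration curve, and divide by tissue mass. Then compare each peel with the remainder of the same leaf.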